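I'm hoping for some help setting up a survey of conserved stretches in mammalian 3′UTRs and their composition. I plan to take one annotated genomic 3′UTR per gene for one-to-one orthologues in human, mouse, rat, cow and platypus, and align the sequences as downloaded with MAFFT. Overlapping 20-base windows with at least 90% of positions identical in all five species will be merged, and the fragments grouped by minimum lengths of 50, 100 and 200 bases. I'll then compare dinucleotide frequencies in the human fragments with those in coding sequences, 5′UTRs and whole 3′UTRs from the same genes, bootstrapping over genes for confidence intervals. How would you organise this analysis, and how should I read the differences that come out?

Let's draw the fragments beside their comparators and ask what differs besides conservation. Using the same genes largely controls regional GC content, and genomic sequence keeps added poly(A) tails out. Coding sequences still carry codon constraints, and 5′UTRs often overlap CpG islands, so those differences won't cancel. Whole 3′UTRs are our closest comparator.

Could unmasked repeats be supplying the fragments? They align easily, but we require near identity over at least 50 bases in five species, including platypus. Microsatellites change length and decay quickly over that distance, and most recognisable transposon insertions are lineage-specific. Repeats would have to supply a sizeable share of the selected bases to drive the profile, and they are likely to be a small minority, especially at 100 and 200 bases. We can flag them and report their share.

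Selecting for identity also favours slowly mutating sequence, which matters most for CpG because it decays rapidly when methylated. Neutral sequence will hardly ever pass our filter, so this won't manufacture the fragments, but it does mean we can't attribute every compositional difference to selection for that dinucleotide.

So we can go ahead as planned. We align, merge windows, extract the ungapped human sense-strand fragments and count dinucleotides without crossing fragment boundaries. For each length threshold, we use comparators from the genes contributing fragments and resample each gene with all its regions together. We report both raw frequencies and observed-to-expected ratios based on each region's base composition. A difference that disappears in the ratios reflects base content, while one that persists reflects neighbour preference. We read differences from whole 3′UTRs as real compositional features of conserved stretches, and the coding and 5′UTR contrasts as context. Because the length groups are nested, a trend across them is descriptive and doesn't amount to three independent confirmations.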